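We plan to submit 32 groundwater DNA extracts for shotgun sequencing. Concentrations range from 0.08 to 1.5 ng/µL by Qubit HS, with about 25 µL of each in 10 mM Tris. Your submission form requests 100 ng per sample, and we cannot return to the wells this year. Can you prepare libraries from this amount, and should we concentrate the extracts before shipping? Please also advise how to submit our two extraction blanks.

Yes, these amounts are generally workable with a low input library preparation. You have about 2 to 38 ng per sample, and kits such as Illumina DNA Prep or NEBNext Ultra II FS accept 1 ng. Please request low input handling on the form so that the protocol and price can be confirmed before you ship. Ideally, all samples should use the same kit, input and PCR cycle number. The weakest may yield more duplicate reads and poorer assemblies.

Please do not concentrate the extracts. Both kits accommodate about 25 µL, your Tris buffer is suitable, and concentrating risks losing DNA. Since the samples are irreplaceable, we suggest piloting three or four with DNA to spare, diluted to about 1 ng input, and retaining half of each weak extract where possible.

Submit both blanks as separate, labeled samples at full volume, noting their extraction batches and recording unmeasurable concentrations as "below detection." Ask for them to be prepared with the same cycle number and sequenced even if no library is visible, alongside a library preparation blank, because reagent contaminants matter at these inputs.

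Ship everything on dry ice in well sealed, low binding tubes early in the week, with a sheet listing each concentration and volume.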